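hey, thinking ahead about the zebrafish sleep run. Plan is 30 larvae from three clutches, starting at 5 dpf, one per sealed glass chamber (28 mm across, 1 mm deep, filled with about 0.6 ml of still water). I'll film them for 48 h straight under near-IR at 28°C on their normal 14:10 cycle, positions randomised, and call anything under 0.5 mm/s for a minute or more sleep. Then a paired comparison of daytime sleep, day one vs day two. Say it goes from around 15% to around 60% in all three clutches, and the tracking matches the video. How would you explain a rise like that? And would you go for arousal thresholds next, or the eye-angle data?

The tracker measures immobility, so a sleeping larva and a physiologically depressed one give the same signal. Agreement with the video confirms only that the fish stopped moving.

The main concern is oxygen. Air-saturated water at 28°C holds about 8 mg/l, giving roughly 5 µg in 0.6 ml, and sealed glass admits essentially none. A larva uses roughly 0.1 to 0.3 µg per hour, or 5 to 14 µg over 48 hours. Half the supply would therefore be gone in roughly 8 to 25 hours. Even with no change in sleep, day two would show much more immobility, and some larvae could die. Every clutch and position would be affected alike.

Development and dwindling yolk could also change activity, but a fourfold rise in daytime sleep is a lot to attribute to one day's ageing.

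The likeliest explanation is progressive hypoxia. Neither arousal thresholds nor eye angles should come next, because hypoxia can alter both and mimic deeper sleep. Instead, use perfused or gas-permeable chambers, ideally checking oxygen with an optical sensor spot. Compare against 6 dpf siblings freshly loaded into sealed chambers, which should sleep near the day-one level. Arousal thresholds become worthwhile if the rise survives with oxygen maintained.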